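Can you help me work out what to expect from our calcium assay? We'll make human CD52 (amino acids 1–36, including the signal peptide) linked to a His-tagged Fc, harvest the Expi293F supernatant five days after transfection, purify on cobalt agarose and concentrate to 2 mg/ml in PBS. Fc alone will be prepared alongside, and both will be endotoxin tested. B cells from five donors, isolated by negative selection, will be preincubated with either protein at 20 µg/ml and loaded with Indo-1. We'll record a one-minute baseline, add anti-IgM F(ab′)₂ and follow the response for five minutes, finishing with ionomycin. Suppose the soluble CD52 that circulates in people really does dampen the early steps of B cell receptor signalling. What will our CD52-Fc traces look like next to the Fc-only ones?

If soluble CD52 dampens early receptor signalling, CD52-Fc should blunt the calcium response to anti-IgM. Your construct contains the whole 12-residue mature peptide without the GPI attachment signal, and 20 µg/ml is a substantial dose, roughly 0.3 µM of dimer.

What could undo this is glycosylation, since CD52 activity depends on its sialylated glycan, particularly α-2,3 linkages. Expi293F cells would have to leave that structure largely absent for the protein to be inert. However, they are human HEK293 derivatives that make branched N-glycans with α-2,3-linked sialic acid, and your construct retains the glycosylation site. Their mixture of glycoforms may shift potency, but is unlikely to abolish activity at this dose.

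The straightforward expectation therefore holds. Baselines should be similar, and Fc-only cells should show a sharp rise in Indo-1 ratio within about a minute, followed by a decline towards a plateau. CD52-Fc traces should show a lower peak and smaller area under the curve, by an amount that varies among donors, with comparable ionomycin responses in both groups.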